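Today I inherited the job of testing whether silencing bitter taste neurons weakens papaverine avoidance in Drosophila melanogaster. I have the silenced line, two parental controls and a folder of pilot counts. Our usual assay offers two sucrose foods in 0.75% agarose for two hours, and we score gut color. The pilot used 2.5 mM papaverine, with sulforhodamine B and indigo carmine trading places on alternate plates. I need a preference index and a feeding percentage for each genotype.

I must put sulforhodamine B in the papaverine food on every test plate and leave indigo carmine in the plain sucrose. Papaverine reduces the visibility of that blue dye as time passes. If I combine them, I may record papaverine eaters as unfed and flies that ate both foods as plain-food eaters. Even a line indifferent to papaverine could seem to avoid it, and good plates could fail for low feeding. Our habitual swap would only halve the bias.

I will make the red food with 0.5 mg/mL dye and the blue with 0.25 mg/mL, alternating left and right while keeping the pairing for all three genotypes. Since this no longer cancels a liking for either dye, each genotype also gets plates of red sucrose versus blue sucrose.

The evidence for fading is only qualitative, with no known rate or mechanism, so I want two checks. First, I will make both colors with and without my highest papaverine dose and inspect them fresh and after the entire storage and assay period. Any unfamiliar compound will get that check before I swap its dyes. Second, I will offer each dyed food by itself and dissect guts. Low intake also gives faint guts, which is why I need the fly-free comparison beside them.

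For each plate, my index will be (red − blue)/(red + blue + purple), with avoidance below zero. I will list participation separately as colored flies over total flies and require at least 50%.

From the pilot, I can use only the plates with red papaverine. On the others, avoidance is probably overstated and participation is a minimum. Counting the blank flies as papaverine feeders would not rescue those plates, because some red flies may have eaten both foods. If too few usable plates remain, I will repeat the pilot before quoting either number.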